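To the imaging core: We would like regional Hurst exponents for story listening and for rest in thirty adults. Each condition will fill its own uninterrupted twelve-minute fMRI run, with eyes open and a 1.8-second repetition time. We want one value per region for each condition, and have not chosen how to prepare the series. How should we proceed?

Reply: Asking for an exponent per mental state often means gathering scattered moments into one series, which can itself change a measure of temporal structure. When brief task phases are joined, the BOLD exponent generally climbs towards that of segmented rest, perhaps because trial rhythm is altered and the fitting range shrinks. Those values need similarly cut regional references.

That problem requires cuts and joins, and you will have none. Each of your conditions already supplies 400 consecutive points.

Use ordinary detrended fluctuation analysis on the intact runs. Demean and cumulatively sum each regional series, remove a quadratic trend within windows of each size, and calculate the root-mean-square residual. Fit the log-log slope over a range that is straight in both conditions, and compare listening with rest directly.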